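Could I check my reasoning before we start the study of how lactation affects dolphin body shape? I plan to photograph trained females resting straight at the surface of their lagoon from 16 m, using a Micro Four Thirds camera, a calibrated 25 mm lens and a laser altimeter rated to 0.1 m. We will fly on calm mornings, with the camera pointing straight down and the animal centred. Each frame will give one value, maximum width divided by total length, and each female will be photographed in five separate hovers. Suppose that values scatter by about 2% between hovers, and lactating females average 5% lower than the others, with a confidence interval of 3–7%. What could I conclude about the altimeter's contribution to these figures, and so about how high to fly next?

It is tempting to divide 0.1 m by 16 m, get about 0.6%, and treat that as the altimeter's share of our scatter, which flying higher would shrink. But we should follow where altitude enters the measurement. We convert width and length from pixels using the same altitude and focal length, because both come from one frame. When we divide one by the other, that factor cancels, however wrong the reading was.

Could height matter by another route? Lens distortion and oblique viewing can alter a ratio, but we have a calibrated lens pointing straight down at a centred animal. Perspective could matter if the widest part and the body's ends lie at different depths. A 0.1 m offset would give roughly 0.1/16, or 0.6%, but straight animals at the surface should share most of that effect, and it comes from geometry rather than from the altimeter.

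That leaves posture, breathing, ripples and edge placement as plausible sources of the 2% scatter, although our figures cannot separate them. Climbing would cure none of these and would put fewer pixels across the body. Descending would add pixels, but we already have plenty. A 17.3 mm sensor covers 17.3 × 16/25, or about 11 m, so assuming 5,000 pixels across, a dolphin 0.5 m wide spans 5,000 × 0.5/11, or about 230. Going lower would also increase perspective effects and might disturb her.

So we can conclude that altimeter error contributes nothing to the 2% scatter, the 5% difference or its 3–7% interval. That is algebraically certain for a ratio taken within one frame, and it would hold whatever figures we obtained. The altimeter therefore gives us no reason to change height, and we should stay at 16 m, where we can reasonably expect similar precision next time.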